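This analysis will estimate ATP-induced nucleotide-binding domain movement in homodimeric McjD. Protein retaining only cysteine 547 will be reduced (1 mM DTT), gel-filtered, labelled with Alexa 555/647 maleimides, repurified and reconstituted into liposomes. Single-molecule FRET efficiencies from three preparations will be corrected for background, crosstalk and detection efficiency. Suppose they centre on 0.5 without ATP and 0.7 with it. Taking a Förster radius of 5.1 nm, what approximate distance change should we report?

I start from r = R0(1/E − 1)^(1/6), which gives 5.1 nm at an efficiency of 0.5 and about 4.4 nm at 0.7. Because McjD is a homodimer, cysteine 547 supplies one site per subunit, and molecules carrying one donor and one acceptor report across the two domains.

What else differs between the conditions? Domain closure could alter the dyes' orientation or brightness, and such a change would not cancel on subtraction. To explain the whole shift, however, it would have to raise the corrected acceptor-to-donor ratio about 2.3-fold. That is a lot for flexibly linked dyes at the same site, and nothing here suggests it. A shared error in the Förster radius would not cancel either, but it only scales the answer, so a 10% error changes the difference by about 0.07 nm.

I also wonder whether removing the other cysteines or attaching dyes impairs the transporter. Using the same construct in both conditions would not cancel a defect in closure. Still, a clear ATP-dependent shift in the expected direction argues that the observed molecules bind nucleotide and respond. To change this estimate, the modifications would have to alter the open or closed geometry, rather than merely slow turnover, and I see no particular reason to expect that. An ATPase comparison with wild type would support the extension to native protein.

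I would report that ATP brings the labelled sites about 0.7 nm (7 Å) closer, from roughly 5.1 to 4.4 nm, assuming a Förster radius of 5.1 nm in both states. This is the change in dye-to-dye separation, consistent with closure of the nucleotide-binding domains.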